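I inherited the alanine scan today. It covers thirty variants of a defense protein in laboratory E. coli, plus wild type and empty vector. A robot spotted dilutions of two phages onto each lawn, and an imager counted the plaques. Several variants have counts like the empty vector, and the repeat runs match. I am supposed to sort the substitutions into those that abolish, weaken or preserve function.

What does the imager actually count? It records infections that became visible plaques. A weakened variant might still cut progeny fivefold and let every plaque appear, although that cut would amount to 125-fold after three rounds. I would call a working protein dead, and the robot would agree with me on every run.

I therefore need replication in liquid before sorting anything. I will include every variant with both phages, so that all share a scale.

First, I will induce the variants and both controls identically and bring them to the same exponential-phase density. I must check growth rates, since a sick host can yield less phage without defending itself.

Second, I will run a time course for each phage in shaken deep-well blocks, starting at 0.001 to 0.01 phage per cell. I want a point, probably near three hours, when phage on the empty vector has increased at least a hundredfold and is still rising. Any later, and inhibited phage could close the gap.

Third, I will infect the whole set under those conditions, from at least three independent cultures each. Wells of medium alone get the same dose to give me the input.

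Fourth, I will filter out the cells and have the robot titer everything on one defense-free host, so the protein cannot act during counting.

Fifth, I will compute R as final titer over input, then log10(vector R / variant R), with its mean and uncertainty. An R around one or lower means no net replication. A higher R that stays reproducibly below the vector's means partial defense. If the vector barely amplifies phage, the run tells me nothing.

Finally, I will compare variants with wild type within each phage, remembering that leftover input can make strong variants tie. The case for liquid being more sensitive and reproducible rests on one abortive-infection family, so I will display both readouts. Only variants negative in both get "no defense detected."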